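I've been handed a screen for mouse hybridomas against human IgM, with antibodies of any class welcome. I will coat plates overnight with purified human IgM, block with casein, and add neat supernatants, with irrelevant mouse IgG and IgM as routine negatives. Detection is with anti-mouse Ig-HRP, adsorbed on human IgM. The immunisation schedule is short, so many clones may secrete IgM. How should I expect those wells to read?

The conjugate might be expected to see the human antigen, but it has been adsorbed against exactly that.

Some test antibodies will be close relatives of the target, which matters wherever a reagent put down to catch the target can catch its relatives too. In a sandwich, anti-human IgM serum can hold mouse IgM even after adsorption on mouse Ig, probably by shared μ epitopes. IgM secretors then score regardless of specificity, which is why such screens add protein G-HRP with F(ab')2 capture.

That requires a capture serum, and my antigen sits directly on the plastic. There is no anti-μ antibody in the coat. I expect IgM wells to read near the negatives unless their antibody binds what I coated. I'll use the single conjugate as written, and take positives of either class on to ordinary confirmation.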